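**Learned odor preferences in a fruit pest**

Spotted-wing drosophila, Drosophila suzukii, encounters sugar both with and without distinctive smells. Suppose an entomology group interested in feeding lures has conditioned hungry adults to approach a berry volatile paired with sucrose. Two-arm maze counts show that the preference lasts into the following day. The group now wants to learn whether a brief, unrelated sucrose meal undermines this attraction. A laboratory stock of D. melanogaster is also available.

The most consequential choice is where the meal takes place. Serve it in an agar vial resembling the starvation housing, without added odor. In melanogaster, this reduces learned approach, whereas the same meal in a maze tube, or accompanied by a novel odor, spares it. Feeding in the apparatus or on scented bait could thus make the preference seem misleadingly durable. Vials remain effective after vial training, so the rule is not simply to match or avoid the training context.

Support for this comes from a single laboratory and extends to roughly one day with sucrose. It cannot be assumed for suzukii, so take melanogaster through every step as a reference.

1. Maintain flies before and after conditioning at about 23°C and 60% humidity, in 25 ml vials holding 3 ml of 1% agar and a strip of filter paper.
2. Prepare identical vials lined with either dried sucrose paper or untreated paper. Do not substitute arabinose or culture medium.
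3. Transfer the groups in parallel three hours after conditioning, and leave them for five minutes. Reverse the handling order on successive runs.
4. Restore them to sugar-free agar, and measure choice 6 or 27 hours after conditioning.
5. Compute (R − U) / (R + U), where R and U are the counts at the rewarded and unrewarded odors. Average two reciprocally trained sets for each of at least ten replicates per condition.
6. Confirm that untreated-paper controls remember. Exclude satiety with groups given ordinary food for five minutes or sucrose three hours before conditioning, neither of which should lose performance.

If neither species responds, inspect the containers and look for contaminating volatiles. If only melanogaster responds, a species difference becomes plausible. Describe any decline as reduced expression of memory, since choice counts cannot establish erasure, and validate field cages separately against housing vials.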